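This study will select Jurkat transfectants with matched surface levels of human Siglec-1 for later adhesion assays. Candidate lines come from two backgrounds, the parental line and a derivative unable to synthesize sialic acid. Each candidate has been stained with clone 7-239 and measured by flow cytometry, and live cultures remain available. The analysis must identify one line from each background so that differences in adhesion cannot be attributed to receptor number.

**Matching criterion.** Lines will be restained and matched on background-subtracted 7D2 medians. Surface sialic acids can conceal Siglec-1 from 7-239 despite its high affinity, so equal 7-239 staining could select a parental line carrying more receptor than its partner. Clone 7D2 also blocks ligand binding but is much less affected.

**Validation.** Shortlisted lines will receive buffer or Clostridium perfringens neuraminidase at 0.4 U/ml for one hour at 37 °C. Reduced MAL-II staining in parental cells will confirm digestion. Each antibody will be titrated under both treatments and used in its own tube.

**Calculation.** For each clone, we will divide the corrected enzyme-treated median by the corrected buffer median. A reproducibly larger ratio for 7-239, with 7D2 near one, will indicate masking. Both ratios should stay near one in the deficient background.

**Contingency.** Because 7D2 is an approximate reference with little validation across cell types, a substantial rise in both clones will trigger surface biotinylation and immunoblotting before any pair is accepted.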